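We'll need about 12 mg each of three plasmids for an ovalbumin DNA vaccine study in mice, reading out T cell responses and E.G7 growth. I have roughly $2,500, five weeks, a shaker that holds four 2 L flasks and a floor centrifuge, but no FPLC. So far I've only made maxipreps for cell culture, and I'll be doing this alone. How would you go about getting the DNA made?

I'd use endotoxin-free gigapreps, which need a vacuum source but no FPLC. Get a vendor quote today too, and outsource if it fits your budget with delivery inside four weeks.

1. In week one, sequence the plasmids and price six preps, which may take most of your budget. Each yields up to about 10 mg.
2. Grow one plasmid per run in four flasks of 600 mL LB, allowing two runs each. Your maxiprep yields will flag poor producers.
3. Freeze the pellets and purify during weeks two and three, without overloading the columns.
4. Dissolve in endotoxin-free saline at 1 to 2 mg/mL, check digests, supercoiling and endotoxin (aim below 0.1 EU/µg), then pool each plasmid's batches and freeze aliquots.

That leaves two weeks for repeats.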